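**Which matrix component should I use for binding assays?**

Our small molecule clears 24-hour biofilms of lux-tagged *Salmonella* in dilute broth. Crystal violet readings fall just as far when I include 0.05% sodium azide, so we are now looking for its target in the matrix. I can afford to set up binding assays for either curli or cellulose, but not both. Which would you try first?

Dispersal in azide is usually read as matrix attack, but 0.05% probably left your cells responsive. Silencing these biofilms can take about 6% (w/v) for 2 hours. Evidence is limited, so titrate 0.5–10%, reading luminescence every 15 minutes, and use the lowest dose that holds background. Pretreat, then compare compound against vehicle with azide maintained or removed, checking that azide alone preserves biomass. If clearing stops and returns on removal, pursue a cellular response before buying either assay. These amounts are potentially lethal, so weigh in a hood and rinse before adding acid.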